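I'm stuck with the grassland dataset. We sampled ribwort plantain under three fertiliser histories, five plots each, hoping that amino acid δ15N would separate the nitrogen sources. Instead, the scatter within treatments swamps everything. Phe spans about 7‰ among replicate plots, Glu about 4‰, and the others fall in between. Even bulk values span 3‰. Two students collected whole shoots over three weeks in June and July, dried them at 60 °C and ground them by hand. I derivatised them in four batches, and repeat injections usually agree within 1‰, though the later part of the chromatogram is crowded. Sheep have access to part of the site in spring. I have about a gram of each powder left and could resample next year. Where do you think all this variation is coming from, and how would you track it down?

I suspect real field variation, chiefly from sheep urine and dung, then sampling date and stalk-to-leaf ratio. Derivatisation can't explain the bulk spread, although Phe's extra scatter may be coelution, which repeat injections won't reveal.

First, plot bulk values against grazing, date and collector. Then subtract bulk from each amino acid and plot by batch. Steps suggest derivatisation, while scatter mainly in Phe calls for checking its peak for shoulders.

Next, ball-mill the two highest and two lowest Phe samples, prepare duplicates in one batch with cation-exchange clean-up, and use a slower late ramp. If they converge, redo all fifteen that way.

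If the differences persist, resample within one week, pooling young leaves from ten plants per plot, away from sheep, and collect soil for a baseline. Run a few stalks separately too, since making lignin and related compounds from Phe may leave the remainder heavier, whatever the nitrogen source.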